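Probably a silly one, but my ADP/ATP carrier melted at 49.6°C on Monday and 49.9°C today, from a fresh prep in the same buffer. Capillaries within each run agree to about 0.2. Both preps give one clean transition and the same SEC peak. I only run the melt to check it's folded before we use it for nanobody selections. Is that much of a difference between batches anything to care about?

No, 0.3°C between preps is nothing to worry about. It's barely more than the spread between your capillaries, and separate preps run on different days commonly differ by half a degree or so. One clean transition and the same SEC peak are what you want from a folding check, so go ahead with the selections.

For future batches, I'd only look closer at a drop of about 2°C or more, a broader or second transition, or a growing void peak on SEC.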